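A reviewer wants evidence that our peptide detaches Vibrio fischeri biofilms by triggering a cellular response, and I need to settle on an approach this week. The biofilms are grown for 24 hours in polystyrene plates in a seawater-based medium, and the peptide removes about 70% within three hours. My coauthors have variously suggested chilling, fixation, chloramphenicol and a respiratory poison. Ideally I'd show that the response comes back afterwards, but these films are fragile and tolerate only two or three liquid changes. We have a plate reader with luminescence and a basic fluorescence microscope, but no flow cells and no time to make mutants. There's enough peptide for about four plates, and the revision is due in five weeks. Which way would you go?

I'd chill and rewarm, with chloramphenicol as a supporting experiment. Cold is the only option you can reverse without washing, so your fragile films can show recovery. Fixation crosslinks the matrix, which could block even purely chemical detachment, and respiratory poisons often inhibit incompletely or disturb attachment themselves. Azide can be reversed by washing, but silencing an established biofilm can take several percent, a hazardous dose that you'd first have to titrate against luminescence for your strain.

Chill the films to 4°C for 30 minutes, then add peptide or vehicle in a small volume of cold concentrate. After three hours, return them to growth temperature for another three with the peptide still present. Compare these with films kept cold for all six hours and films treated warm for three. Finish with one gentle removal of medium and one rinse in artificial seawater at matching temperature, then fix and stain with crystal violet. Normalise each condition to its own vehicle control.

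Cold also slows chemistry, so include a surfactant at a dose that strips warm films comparably. If it works cold while the peptide doesn't, your argument is stronger. Check with live/dead staining and viable counts that the released cells are alive, since killing is the reviewer's obvious alternative.

For chloramphenicol, start around 10 to 20 µg/mL, added 30 minutes before the peptide, and confirm that it stops your strain growing. A block would implicate new protein synthesis and be your most specific evidence. Continued detachment wouldn't exclude a cellular response, because dispersal can run on existing proteins. Don't use luminescence to verify that block, as existing luciferase keeps glowing.

Spend the first week without peptide, checking that the films survive chilling and regain their light on rewarming. Then use one plate's worth of peptide for a pilot and three for independent repeats, spread across partly filled plates because each temperature schedule needs its own. Four to six wells per condition is plenty. If cold alone loosens the films, try 10°C, and failing that, lead with chloramphenicol and viability. Recovery is a bonus that the reviewer hasn't required.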